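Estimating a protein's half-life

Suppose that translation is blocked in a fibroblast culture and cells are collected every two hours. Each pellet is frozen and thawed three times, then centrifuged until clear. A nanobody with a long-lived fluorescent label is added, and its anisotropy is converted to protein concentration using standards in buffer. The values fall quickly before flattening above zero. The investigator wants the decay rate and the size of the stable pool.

A plateau cannot be called a stable pool until nucleic acids are excluded. Dissolved DNA and RNA remain after centrifugation and can hinder probe rotation, imitating undegraded protein. Prepare every time point with 5 mM MgCl2 and a nuclease that cleaves both, starting at 37 °C for 90 minutes. Verify by blotting that incubation preserves the target, and digest colder otherwise. Because the benefit is uncertain, compare an irrelevant probe with and without enzyme, increasing digestion until its anisotropy settles. Recalibrate in similarly digested knockout lysate, then fit the decay and calculate half-life as ln(2)/k, where k is the rate constant.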